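When you divide one measurement by another, you inherit everything that happens to the second. If it changes unexpectedly, you can manufacture an effect or erase one.

Consider researchers comparing viral entry across cell lines. They commonly divide by the signal from a control envelope thought to work everywhere. In certain lines it works badly, probably because its own way in is obstructed, and perfectly ordinary signals become spectacular scores.

Or consider gene editing in fish embryos, where precision means exact edits divided by all edits. Modify the guide to suppress one kind of mistake, and precision climbs, although you have no detectable increase in the edits you wanted. In each case, the news was in the denominator.

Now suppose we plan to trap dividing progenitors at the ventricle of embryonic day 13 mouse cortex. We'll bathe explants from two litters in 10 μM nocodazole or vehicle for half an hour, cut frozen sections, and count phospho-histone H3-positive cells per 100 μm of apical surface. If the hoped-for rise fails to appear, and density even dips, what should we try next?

Ask again what lies under the dividing line. Our mitoses are the entry signal or the exact edits, and length stands where the control envelope and total edits stood. Those shrank, but this surface can expand, by 1.2–1.3-fold as the wall thins. That alone removes about a fifth of the density, and you might conclude that nuclei never arrived.

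Laboratories haven't all found the same thing, so before changing the dose, measure your tissue. Trace the apical curve between identical landmarks before and after treatment. Divide the treated after/before ratio by the vehicle ratio, and multiply treated density by the answer. Also inspect endfoot areas face on, using ZO-1 staining. If the surface has spread equally in both directions, sections of fixed thickness need that factor squared, which could turn your dip into a rise.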